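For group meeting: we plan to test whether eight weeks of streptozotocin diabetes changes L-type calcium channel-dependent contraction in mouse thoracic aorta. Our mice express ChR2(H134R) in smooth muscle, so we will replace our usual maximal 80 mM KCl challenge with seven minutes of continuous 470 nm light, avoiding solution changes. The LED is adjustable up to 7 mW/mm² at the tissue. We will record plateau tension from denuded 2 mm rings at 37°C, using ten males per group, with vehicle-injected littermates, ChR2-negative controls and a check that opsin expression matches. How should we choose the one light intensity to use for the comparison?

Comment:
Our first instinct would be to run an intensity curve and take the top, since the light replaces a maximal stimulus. But would the force at the top still depend on L-type channels? KCl depolarises cells without adding a new route for calcium, whereas ChR2 is itself a calcium-permeable channel. The harder we drive it, the more it might bypass the channels we want to compare, and rings without the opsin could never show that.

So the intensity should be set by how much contraction a blocker removes. We will pilot diabetic and vehicle rings from about 0.01 mW/mm² upwards, for seven minutes per setting, with and without 1 µM nifedipine. We will then work just below the highest intensity at which block is about 95% complete in both groups.

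Where that limit falls has to be learned by doing the experiment. As measured so far, with evidence from only one line, it lies around 0.1 mW/mm² or lower, while most contraction at a few mW/mm² survives nifedipine. We should expect dim light and submaximal force, since near-maximal light risks concealing the diabetes effect.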